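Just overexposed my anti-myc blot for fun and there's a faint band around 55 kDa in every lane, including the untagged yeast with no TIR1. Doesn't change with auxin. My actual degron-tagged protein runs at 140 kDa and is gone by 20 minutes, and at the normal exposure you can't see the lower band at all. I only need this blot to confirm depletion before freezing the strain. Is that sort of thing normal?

Yes, that's completely normal. Overexpose almost any anti-myc blot of yeast lysate and you'll find a faint background band or two. Yours is in the untagged strain and doesn't respond to auxin, so it's just one of the antibodies recognising an unrelated protein, and it can't be a fragment of your tagged one.

Your 140 kDa band disappearing by 20 minutes is the confirmation you needed, so go ahead and freeze the strain. Save the long exposure with the normal one, since it's a handy record of how complete the depletion was, and the background band shows that the depleted lanes had lysate in them.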